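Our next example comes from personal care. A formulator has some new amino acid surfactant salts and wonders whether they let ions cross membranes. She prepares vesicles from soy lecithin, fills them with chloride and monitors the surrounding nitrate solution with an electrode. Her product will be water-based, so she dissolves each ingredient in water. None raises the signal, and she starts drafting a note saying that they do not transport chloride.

She needs another run first. Molecules that cluster like these may be silent from water yet active from DMSO, the better starting solvent. She should inject 5 mM DMSO stocks directly, at 10 mol% and higher, subtracting solvent-only controls.

Will that change her answer? The evidence is narrow and mixed. Some amphiphiles work comparably from 95:5 water/ethanol in a pH-gradient assay, and that difference is unexplained. She should test DMSO beside her actual formulation, keeping dose and vesicles constant, and name each stock's solvent and concentration in her note.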